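A measurement that merges two populations can hide a large change in one of them. When gene editing is tested on a plasmid injected into zebrafish embryos, DNA from whole embryos can make a good guide look inactive. Unedited copies in the cytoplasm probably swamp the edited ones in the nuclei, so the nuclei are isolated first.

Exercise.

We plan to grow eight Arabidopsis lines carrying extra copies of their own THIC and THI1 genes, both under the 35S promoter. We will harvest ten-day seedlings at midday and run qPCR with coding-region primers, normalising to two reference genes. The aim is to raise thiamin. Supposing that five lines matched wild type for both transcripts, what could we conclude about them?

Solution. The assay returns one number for RNA from two sources, and such a number stays flat if one source shrinks as the other grows. Transgenic RNA corresponds to the nuclear plasmid, and native RNA to the cytoplasmic background. Here, though, the background can fall, so the signal may vanish altogether and productive lines be called silent.

We could conclude neither silencing nor normal vitamin content. Such lines can have ordinary totals for both genes and over ten times the usual free thiamin, apparently because the native copies are turned down. This includes THI1, which lacks the riboswitch through which thiamin pyrophosphate represses THIC.

Keep all five. Separate the RNAs with primers for a transcribed region unique to each transgene, confirming that wild type gives no signal. Then measure free thiamin, its monophosphate and its pyrophosphate individually by LC–MS/MS. Suspect silencing only if transgenic RNA is absent and the metabolites resemble wild type.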